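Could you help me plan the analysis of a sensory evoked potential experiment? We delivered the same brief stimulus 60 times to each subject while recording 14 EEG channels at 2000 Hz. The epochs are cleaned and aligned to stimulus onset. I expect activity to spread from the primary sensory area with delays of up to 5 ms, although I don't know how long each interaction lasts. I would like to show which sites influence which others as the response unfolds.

Use a General Linear Kalman Filter to fit a time-varying autoregressive model to every epoch separately, and average the connectivity afterward. That choice matters most. One joint fit to all 60 epochs adapts faster, but with the many lags needed at 2000 Hz and customary constants near 0.02, it can follow noise until spurious links obscure the real source. It may still fit the signals beautifully.

1. Keep the full sampling rate, since downsampling could erase brief interactions. Your trial count should be ample, as returns tend to diminish past roughly 20.

2. Multiply the longest delay by the sampling rate to get the order: 0.005 × 2000 = 10. Go slightly higher if information criteria disagree.

3. Start both adaptation constants, for noise covariance updating and coefficient drift, at 0.02–0.05.

4. Filter each epoch and transform its lag-r coefficient matrices A_r into A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/Fs), where Fs is 2000.

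5. Calculate squared partial directed coherence from j to k as |A_kj|² / Σ_m |A_km|². Average over epochs and your frequency band.

6. Sum each channel's outflow to the others. At the primary sensory site's peak, subtract the strongest competitor's outflow from its own. Bootstrap this difference across subjects and look for a 95% interval entirely above zero.

7. Check the peak's latency against physiology, allowing for some estimation lag. Expected targets should receive more influence than control electrodes equally far from the source.

8. Repeat with neighboring orders and constants, because these starting values rest on limited evidence.

If you later establish the timescales and need sharper timing, try a joint fit after antialiased downsampling to 500 Hz, with three lags and constants of 0.02–0.05. Joint fitting at the full rate with constants near 0.001 is less tested and gives up the speed advantage.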